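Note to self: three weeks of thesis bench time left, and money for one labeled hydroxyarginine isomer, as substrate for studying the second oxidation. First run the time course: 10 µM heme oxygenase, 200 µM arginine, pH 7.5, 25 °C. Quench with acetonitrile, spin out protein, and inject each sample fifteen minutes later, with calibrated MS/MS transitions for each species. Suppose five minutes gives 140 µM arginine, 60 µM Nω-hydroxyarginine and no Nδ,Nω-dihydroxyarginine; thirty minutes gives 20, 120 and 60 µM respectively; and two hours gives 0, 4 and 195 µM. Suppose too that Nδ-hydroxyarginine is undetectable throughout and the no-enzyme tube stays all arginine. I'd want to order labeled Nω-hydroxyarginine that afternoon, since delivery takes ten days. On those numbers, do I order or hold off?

The arginine could be hydroxylated first at either nitrogen, so my worry is that Nω-hydroxyarginine accumulates as a dead end while the Nδ isomer carries the flux too quickly to be seen. Being undetectable doesn't exclude that. But between thirty minutes and two hours, dihydroxyarginine rises by 135 µM while only 20 µM arginine is available. At least 115 µM must come from somewhere else, and Nω-hydroxyarginine falls by 116 µM. A hidden route directly from arginine can't explain that.

Could the Nω compound be draining into something else, such as citrulline? The totals are 200, 200 and 199 µM, leaving no room for a substantial side product or for much loss with the protein pellet. The absence of dihydroxy product at five minutes also fits a lag while the intermediate builds up.

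After the quench, each sample waits fifteen minutes. Surviving enzyme is unlikely in acetonitrile after a spin, and would shift the apparent times without changing the sequence. Could the Nδ isomer turn into the Nω isomer in the vial? That would require moving oxygen between nitrogens, or rearranging the guanidine skeleton, completely in every sample under mild conditions. I have no good chemical reason to expect it. Ordinary decomposition would spoil the balance, and the no-enzyme tube shows that handling alone doesn't oxidize arginine.

At the instrument, the two monohydroxy isomers share a mass, but each has its own calibrated transitions. Nor can the Nω signal mainly be dihydroxy product losing oxygen in the source, since it is 60 µM when that product is absent and only 4 µM when it peaks.

On those numbers I'd be highly confident that Nω-hydroxyarginine is the main substrate for the second oxidation. Delivery already leaves me just eleven days at the bench, and waiting would buy nothing likely to change the choice. I order it that afternoon.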